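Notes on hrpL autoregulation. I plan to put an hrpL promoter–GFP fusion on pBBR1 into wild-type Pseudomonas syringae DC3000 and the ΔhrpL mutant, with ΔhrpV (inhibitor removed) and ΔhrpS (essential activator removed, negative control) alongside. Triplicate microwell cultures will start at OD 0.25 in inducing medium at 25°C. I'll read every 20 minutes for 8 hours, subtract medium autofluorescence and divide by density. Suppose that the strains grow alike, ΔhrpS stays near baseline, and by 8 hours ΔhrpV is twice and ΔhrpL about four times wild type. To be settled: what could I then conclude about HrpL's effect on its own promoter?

Your comparison rests on the reporter behaving the same way in each strain, so I would first ask whether deleting hrpL could change fluorescence per cell without changing promoter activity. Plasmid copy number is one route, but it would have to rise about fourfold to explain your result. The backbone is identical, the strains grow alike, and there is no evident reason for HrpL to control pBBR1 replication. Extra promoter copies could also titrate regulators, but that would more likely alter the size of the effect than create it.

GFP accumulation is another consideration. A stable reporter sums expression over time, and a slower-growing strain dilutes it less. Your matched growth removes that explanation, and maturation should be similar under shared conditions. The fourfold figure therefore describes accumulated output over eight hours, which need not equal the ratio of chromosomal transcripts at any moment. The low ΔhrpS signal and raised ΔhrpV signal show that the fusion responds properly to its known regulators.

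The remaining difference is that ΔhrpL also loses expression of the HrpL regulon, including the secretion apparatus and the regulator HrpV. Some of the increase could therefore come from losing a downstream brake. Your ΔhrpV strain helps here, because removing HrpV gives only a twofold rise, making its loss alone an unlikely explanation for fourfold. Other indirect routes remain possible, but they would still be negative feedback by HrpL.

You could conclude that HrpL negatively regulates its own promoter, directly or indirectly, with about fourfold more reporter output in its absence under these conditions, and that the effect is probably not explained solely by HrpV. Restoring hrpL would be a useful confirmation. A claim that HrpL represses by acting at the promoter itself would need binding or reconstituted transcription evidence.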